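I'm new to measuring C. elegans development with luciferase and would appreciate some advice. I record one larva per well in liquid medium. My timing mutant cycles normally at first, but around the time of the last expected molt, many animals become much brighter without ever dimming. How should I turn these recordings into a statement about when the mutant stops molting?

Most people would count the dips and call the brightening vulval bursting. However, brightening in place of a dip can signal an attempted molt whose pharyngeal cuticle never came free, without immediate death. Evidence across genotypes is thin, so check yours. End a run after the event and mount those very worms, plus normal-trace siblings, because agar-grown animals may look fine. With Nomarski optics, inspect the mouth plug for tethered cuticle and the vulva for extruded tissue. Count each confirmed shedding failure as an attempted molt, listed separately from completed ones.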